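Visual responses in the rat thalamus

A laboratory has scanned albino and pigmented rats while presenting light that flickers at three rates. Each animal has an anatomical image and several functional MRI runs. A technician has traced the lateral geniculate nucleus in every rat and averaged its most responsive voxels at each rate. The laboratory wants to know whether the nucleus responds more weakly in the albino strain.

A strain difference in so small a structure can depend on who or what drew its border. The strongest voxels are few, and a wider tracing may replace them with a vessel or adjacent tissue. An atlas may instead miss a poorly registered peak. Neither error has to be equal across strains.

Prepare both atlas masks and tracings made blind to strain, and name the primary analysis in advance. In each mask, take the top 10% of voxels by each rate's t-statistic, then by one F-test of all rates against baseline. Use the latter set to compare rates, and add a whole-mask average. Express every response as 100 × mean condition coefficient / mean baseline signal in those voxels.

With animals and model unchanged, tabulate strain means, differences and confidence intervals. Look hardest at what happens when only the border changes. Then compare each rat's traced-minus-atlas value between strains. If the methods disagree, inspect mask volume, registration, temporal signal-to-noise and voxel positions.

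Claim a weaker response only if its direction and rough size survive both borders. The evidence for this sensitivity is limited and comes from humans, so these checks must establish whether it affects your rats.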